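When a method recognises only some forms of its target, repeating it repeats the omission. A technician taught to identify scabies by whole mites, eggs and droppings may dismiss severed legs and broken shells as debris. Reading more patients' slides by that rule gives a more precise estimate that is still too low.

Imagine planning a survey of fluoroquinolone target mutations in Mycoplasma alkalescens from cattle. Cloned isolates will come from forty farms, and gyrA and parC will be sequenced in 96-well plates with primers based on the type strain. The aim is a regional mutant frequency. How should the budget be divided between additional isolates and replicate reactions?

Either purchase relies on one strain's definition of the target. The primers act as the technician's training, and any divergent gene copy as the unrecognised fragments. Replicates could agree perfectly on an underestimate. And whereas a slide can be reread, a sequence trace holds no record of what was never amplified.

In another cattle species, M. bovirhinis, most Japanese isolates examined have a second homolog, parC′. Omitting it can lose about half of the isolates with ParC-type substitutions. There, one must amplify gyrA, parC and parC′ separately, and look for a GyrA change accompanied by a change in either homolog.

M. alkalescens may differ, so spend the first money finding out. Search field genomes for ParC relatives, especially in isolates with low susceptibility but wild-type parC. Then budget one reaction per isolate for gyrA and one for each homolog found, reserve funds to measure susceptibility in a subset, and put the remainder into more isolates.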